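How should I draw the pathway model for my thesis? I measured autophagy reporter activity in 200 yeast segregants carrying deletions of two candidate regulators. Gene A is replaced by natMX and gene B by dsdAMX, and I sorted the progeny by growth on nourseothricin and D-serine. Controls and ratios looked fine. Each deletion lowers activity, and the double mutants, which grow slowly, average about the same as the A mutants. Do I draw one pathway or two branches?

Verify the B genotypes before drawing either. D-serine scoring can produce far more mistakes than nourseothricin scoring. Suppose it works badly in strains lacking A. Your "A only" and "double" groups would then be mixtures of each other, and their similar averages would mimic a shared pathway. Your parents don't cover all those backgrounds, and swaps in both directions can preserve the ratios.

Type B in every assayed stock by three-primer colony PCR, pairing a flanking primer with one in the cassette and one in the native gene so that the products differ in length. Run both parents and a no-template control. Redo failures, and restreak and check ploidy if you get both bands. Spot-check A in roughly 30 strains across the classes.

Next, see whether plate and PCR conflicts cluster in A mutants, and retest them from single colonies. How often this happens is poorly established, so your own tally matters.

Refit the interaction using confirmed calls, with unresolved strains missing. If the double still resembles the A mutant, that supports a shared pathway, although it does not establish the order.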